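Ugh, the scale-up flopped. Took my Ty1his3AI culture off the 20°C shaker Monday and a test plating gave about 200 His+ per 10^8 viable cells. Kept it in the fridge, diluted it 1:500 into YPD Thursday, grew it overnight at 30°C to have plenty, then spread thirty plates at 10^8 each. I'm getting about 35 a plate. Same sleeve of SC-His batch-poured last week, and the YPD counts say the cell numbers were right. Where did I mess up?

Most likely it was the 30°C regrowth. Ty1 barely transposes at that temperature, so you added cells without adding events, and the existing His+ fraction can fall with each doubling. A fitness cost of Ty1 activity is the likely but unproven reason. Your 1:500 dilution allowed about nine doublings, more if some cells never restarted, and losing just 18% per doubling takes 200 to 35. Other things could contribute:

- Monday's count may have included events that finished on the plate, from particles and cDNA made at 20°C. Nine warm doublings would dilute those away, so plate straight from the cold shaker.
- The 1:500 dilution may have been a bottleneck. Transferring 10^6 cells carries only about two His+ cells, so luck matters, whereas 10^7 carries twenty and makes a sixfold drop by chance unlikely.
- The His+ cells may have lost ground during storage, which a fresh culture avoids.

If you still have both cultures, plate them side by side with YPD counts. About 200 per 10^8 from the fridge culture points to the dilution and regrowth, while about 35 means the loss happened in storage.

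For the redo, grow the full volume at 20°C, about 300 mL to 10^7 cells/mL, and plate immediately, since saturation can also lower the frequency. Split it among several flasks if you want independent insertions. If you must regrow, also plate three and ten times as many cells, over extra plates, to calibrate the loss. Your thousand or so colonies are still usable as His+ isolates, but many will be siblings, and they shouldn't go into a rate.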